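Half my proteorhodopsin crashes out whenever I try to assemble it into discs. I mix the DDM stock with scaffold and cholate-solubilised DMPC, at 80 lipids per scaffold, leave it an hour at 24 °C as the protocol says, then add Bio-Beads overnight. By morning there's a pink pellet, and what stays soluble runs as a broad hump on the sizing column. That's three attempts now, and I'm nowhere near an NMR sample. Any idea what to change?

My best bet is the ratios. Eighty DMPC per scaffold suits empty MSP1D1 discs, and proteorhodopsin in DDM is often a pentamer or hexamer that needs much more room. Try MSP1E3D1 at 80, 100 and 120 lipids per scaffold, with two to four scaffolds per proteorhodopsin monomer. If your stock is monomeric, keep MSP1D1 and try 50, 60 and 70.

Next, suspect abrupt detergent removal. Start with minimal DDM and about 20 mM cholate, then add 0.5 to 0.8 g/mL damp beads in three hourly portions, staying at 25 to 27 °C so the DMPC doesn't gel overnight.

Screen 100 µL reactions by supernatant absorbance near 520 nm and sizing profile. Include a bead-free tube, because a pellet there points to the stock or cholate. In that case, repurify by SEC and dissolve the lipid in DDM.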